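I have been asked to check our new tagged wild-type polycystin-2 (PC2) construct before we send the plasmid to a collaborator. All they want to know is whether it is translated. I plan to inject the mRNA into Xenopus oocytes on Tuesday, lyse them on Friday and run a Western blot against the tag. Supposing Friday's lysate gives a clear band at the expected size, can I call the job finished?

The usual routine is to use oocytes after about three days, and with wild-type PC2 that can make a working channel look dead. A dose that gives no detectable current on days 3–5 gives a measurable one on day 7. If I were recording, I would inject 90 ng and wait the week, with water-injected and dominant-negative controls alongside.

But what does our collaborator need? They are asking only whether the mRNA yields protein. The week is the time needed to see current, and nothing in my answer depends on current. A specific band on day 3 already demonstrates translation, so four more days of culture would not change my reply.

I will run lysate from water-injected oocytes in the next lane to make sure the antibody is seeing our construct. I will also keep my message to what a blot shows, with no claim about channel activity or delivery to the surface.

Friday's harvest stands. With a clear band of the right size that the control lacks, I will report that the construct is translated and send the plasmid.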